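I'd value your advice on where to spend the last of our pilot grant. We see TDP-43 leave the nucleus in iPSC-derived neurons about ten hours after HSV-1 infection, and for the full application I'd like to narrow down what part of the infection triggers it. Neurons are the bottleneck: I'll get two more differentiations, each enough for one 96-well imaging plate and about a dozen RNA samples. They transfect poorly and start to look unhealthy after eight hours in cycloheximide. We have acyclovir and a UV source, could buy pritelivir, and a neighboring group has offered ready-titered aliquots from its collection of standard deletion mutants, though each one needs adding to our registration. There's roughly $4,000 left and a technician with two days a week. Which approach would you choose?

I would stage the trigger with UV and drugs, then use mutants to narrow it. Skip cycloheximide and transfection.

1. Use the first differentiation for mock, wild type, UV-inactivated virus, and wild type with acyclovir (50 to 100 µM) or pritelivir (about 1 µM), plus drug-only controls. Image at 6, 10 and 14 hours, scoring nuclear to cytoplasmic TDP-43 with an ICP4 costain. Use the RNA to verify each block.
2. Use the second to replicate and test two or three mutants, such as ICP4, ICP27 and ICP0 nulls if gene expression is needed but replication is not. If UV virus suffices, try vhs. If both drugs protect, prioritize the nonreplicating ICP4 null (costain ICP27), which overproduces immediate-early transcripts. The drugs and a polymerase null could all protect simply by lowering total viral RNA, so compare that using spike-ins. If TDP-43 still exits and qPCR confirms no genome amplification, replication is not required.

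File the registration amendment for all candidates now, and validate the UV dose on Vero cells to spare neurons.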